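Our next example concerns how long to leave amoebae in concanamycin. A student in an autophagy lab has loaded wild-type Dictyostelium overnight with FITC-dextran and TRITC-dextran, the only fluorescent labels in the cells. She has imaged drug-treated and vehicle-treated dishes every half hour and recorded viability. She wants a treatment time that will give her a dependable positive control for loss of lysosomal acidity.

Most of you would take the earliest time at which the response is strong and the cells are healthy. Let us ask whether anything prevents that here.

That rule causes trouble when you count GFP-Atg8 puncta and interpret their accumulation as autophagic flux. The drug may create puncta by other routes, so you run an autophagy-null strain with the same reporter and stop before it responds, even if inhibition is incomplete.

But look at her labels. She has only the dextrans, which enter by fluid uptake and report acidity. FITC is quenched in acid while TRITC is largely unaffected, so neutralized compartments regain green and look yellow in the overlay. She attributes none of this signal to autophagy, and an autophagy mutant would place no useful limit on her exposure.

So your first instinct is right. Subtract background, calculate the green-to-red ratio, and plot it against time for drug and vehicle. Take the earliest point at which the treated ratio has reproducibly risen and levelled off with viability intact. That is her positive control.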